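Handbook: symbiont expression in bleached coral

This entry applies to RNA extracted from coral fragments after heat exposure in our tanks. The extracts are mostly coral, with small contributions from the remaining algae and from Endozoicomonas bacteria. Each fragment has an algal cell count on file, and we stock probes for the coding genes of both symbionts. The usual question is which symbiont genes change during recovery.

A rushed analysis can call algal genes silent when they were merely undersampled. Capture from total RNA may leave only 20-30% of algal-mapped reads countable, with much of the remainder multimapping rRNA, although bacterial reads reach about 90% coding. Expect the palest fragments to suffer most.

1. Take two aliquots, and poly(A)-select the algal one before capture, because this should make about half its mapped reads countable. Use total RNA for bacteria, untailed transcripts or extracts too small to divide.
2. Check the probes against your counting annotation, since unbaited genes largely vanish. Screen for host and symbiont rRNA matches, and omit genes overlapping rRNA to avoid false counts.
3. Run the fragment with the fewest algae first, because these estimates are tentative and other labs have had mixed outcomes. Align to all partners at once, keeping multimappers to expose rRNA. If it dominates an unselected library, consider remaking it with selection.
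4. Order desired counts / (target-mapped fraction × coding fraction) reads, plus a duplicate allowance, because both losses compound.
5. Subsample the finished data. If gene detection is still climbing, absences are unreliable.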